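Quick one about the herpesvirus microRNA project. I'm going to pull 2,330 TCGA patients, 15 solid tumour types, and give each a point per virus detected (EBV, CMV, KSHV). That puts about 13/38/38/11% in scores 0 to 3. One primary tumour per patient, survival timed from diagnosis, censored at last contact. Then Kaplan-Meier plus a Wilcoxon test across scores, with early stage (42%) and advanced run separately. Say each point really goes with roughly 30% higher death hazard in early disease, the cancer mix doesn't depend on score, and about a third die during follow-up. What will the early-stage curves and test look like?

Let's follow the patients through. Of 2,330, we keep about 980 with early disease, split roughly 127, 372, 372 and 108, with around 325 deaths. Their relative hazards are 1, 1.3, 1.69 and 2.2. Some infections will go undetected, but our assumed effect already applies to the score as measured, so we needn't discount it again.

Could chance put the aggressive cancers in one group? With cancer mix independent of score, that is ordinary sampling noise, which the test allows for. Our expected trend is roughly ln(1.3), times the score's standard deviation of 0.85, times the square root of 325, or four standard errors. Chance imbalance could swap neighbouring curves but is unlikely to create or erase that gradient.

At the last step, censoring thins the tails, and the survival version of Wilcoxon (Gehan-Breslow) downweights late deaths. That costs us a little power under proportional hazards.

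We should therefore see curves fanning out in order, with score 0 best and score 3 worst, and roughly 24%, 30%, 37% and 45% dying. The test should be significant, typically with p around 0.001 and roughly 85–90% power. Adjacent curves may touch, especially late, and the result shows a prognostic association without establishing causation.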